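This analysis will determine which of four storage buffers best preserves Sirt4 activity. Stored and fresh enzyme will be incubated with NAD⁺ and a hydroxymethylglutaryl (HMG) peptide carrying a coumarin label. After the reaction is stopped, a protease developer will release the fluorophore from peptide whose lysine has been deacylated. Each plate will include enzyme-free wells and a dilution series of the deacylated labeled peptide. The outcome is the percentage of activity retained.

We will convert blank-subtracted fluorescence straight into product concentration using the deacylated peptide standard curve. A coupling correction is needed when Sirt4 activity on HMG peptide is inferred from nicotinamide or NAD⁺, because that substrate also stimulates NAD⁺ hydrolysis without deacylation. Our developer reports only peptide that has lost its acyl group, so no such factor will be applied. Product will be divided by incubation time and enzyme concentration, and each buffer's result will be expressed as a percentage of the fresh enzyme's rate.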